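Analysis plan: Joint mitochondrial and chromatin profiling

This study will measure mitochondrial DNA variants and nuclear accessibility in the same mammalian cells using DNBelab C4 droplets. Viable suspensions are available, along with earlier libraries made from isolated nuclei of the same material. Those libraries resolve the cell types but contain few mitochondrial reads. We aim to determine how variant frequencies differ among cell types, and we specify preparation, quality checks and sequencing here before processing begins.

**Fixation.** We will fix whole cells in cold methanol, the choice that most affects mitochondrial yield. Isolating nuclei discards most mitochondrial DNA (mtDNA), and the formaldehyde treatment used on 10x transfers poorly to C4, possibly because crosslinks impede the polymerase after encapsulation. Methanol forms no crosslinks. It should give a severalfold larger mtDNA share and better transcription start site (TSS) enrichment.

**Preparation.** All spins will last 5 minutes at 4°C.

1. Washed cells will rest in 1 mL of precooled absolute methanol on ice for 10 minutes.
2. We will pellet them at 300 × g, resuspend gently in 1 mL of cold PBS, and pellet again.
3. Permeabilization will take 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40, without Tween-20 or digitonin.
4. We will add 1 mL of that buffer made without NP-40 at pH 7.4, spin at 400 × g, and wash twice more.
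5. Cells will be resuspended in PBS with 1% BSA, counted with DAPI and tagmented.

**Pilot.** Support for this fixative is narrow, so we will verify yield and TSS enrichment in our material. A human–mouse mixture should show under 1% mitochondrial contamination and about 2% mixed droplets. At matched depth, aggregate peaks should correlate strongly with the nuclei libraries, with roughly a quarter to a third of insertions in peaks.

**Sequencing.** After alignment to a reference with nuclear mtDNA copies masked, pilot values will set the budget:

Mapped pairs per cell = target depth × mitochondrial genome length / (mtDNA fraction × usable bases per pair × nonduplicate fraction).

The remaining reads must supply several thousand unique nuclear fragments per cell.

**Interpretation.** We will compare variant frequencies among adequately covered cell types. Calls well below 1% will require an assay more sensitive than Sanger sequencing.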